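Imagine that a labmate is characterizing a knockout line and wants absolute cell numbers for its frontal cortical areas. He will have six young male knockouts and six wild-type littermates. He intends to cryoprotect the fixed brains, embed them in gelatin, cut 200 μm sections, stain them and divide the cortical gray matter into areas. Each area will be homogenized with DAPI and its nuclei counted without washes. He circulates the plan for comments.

Most people would do as he proposes, multiplying each concentration of nuclei by its volume and averaging by genotype. However, areas prepared like this total roughly a quarter to a third less than the opposite cortex dissected whole, even without washes. Tissue may be lost, or the whole dissection may include tissue that the areas omit. Scaling up blindly could therefore inflate his gray matter counts. I would revise the plan as follows.

1. Keep one hemisphere of every mouse unsectioned, and count its cortex whole. Use the same outer boundaries and treatment of white matter on both sides.

2. Section the other hemisphere and pool the pieces by area. Include the nonfrontal cortex, since the sum has to cover the same territory as the intact count.

3. Homogenize each small area in a 1 ml glass homogenizer, in a total of 500 μl of dissociation solution with DAPI, and sample it directly.

4. In a few pairs, drawn from both genotypes, separately count the sectioned side's white matter and trimmings that lie within the intact outline. Add these to the regional sum.

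5. If there was no gap, leave the counts alone. If the additions close it, correct only for missed gray matter.

6. If a consistent gap remains, try a factor for each mouse: F = intact total / summed cells from matching sectioned tissue. Multiply that mouse's regional counts by its F before averaging by genotype. This assumes symmetric hemispheres and the same proportional loss in every area and cell type, and it has not been independently validated.

He should publish the raw counts and factors beside any corrected values. If he cannot do the comparison, he should skip any stock multiplier and present the frontal counts uncorrected, described as possible underestimates.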